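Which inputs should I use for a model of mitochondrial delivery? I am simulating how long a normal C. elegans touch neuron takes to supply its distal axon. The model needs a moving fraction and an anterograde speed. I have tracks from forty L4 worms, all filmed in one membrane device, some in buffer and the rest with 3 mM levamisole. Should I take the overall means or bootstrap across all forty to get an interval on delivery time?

Bootstrap only the drug-free animals, keeping each worm's fraction and speed together and rerunning the model for each resample. Even within one device, levamisole roughly doubles the share of mitochondria moving and reduces anterograde speed by around a quarter. Using all forty would give your simulated axon too many movers traveling too slowly, and you cannot assume those errors cancel.

These sizes rest on limited evidence, so do not use them as correction factors. Run the treated worms through the model separately to see how far your prediction shifts.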